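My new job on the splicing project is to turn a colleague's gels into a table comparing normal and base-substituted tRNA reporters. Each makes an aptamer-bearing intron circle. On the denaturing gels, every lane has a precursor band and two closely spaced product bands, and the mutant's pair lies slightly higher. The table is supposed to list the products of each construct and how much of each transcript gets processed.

The column headings worry me more than the arithmetic. Labeling the bands "normal site" and "alternative site" would assert something nobody has measured. Circles sharing a single junction can split into a doublet, and swapping a few bases can lift both bands without adding length. Urea may leave such rings partly folded, or they may carry different modifications. I favor those ideas, but cannot claim either as established.

So I will call them upper and lower, and cut each out of a fresh gel. Each slice gets reverse transcription, PCR with divergent primers, and sequencing. Against the appropriate precursor, a changed boundary will appear as extra exon or absent intron sequence. Without that evidence, cleavage position stays out of my explanation.

If all four slices share a junction, I will sum each pair and divide by that sum plus precursor, for every biological replicate. I also need a loading control to catch unstable precursor, and aptamer versus total staining of in vitro transcripts to catch a dim tag.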